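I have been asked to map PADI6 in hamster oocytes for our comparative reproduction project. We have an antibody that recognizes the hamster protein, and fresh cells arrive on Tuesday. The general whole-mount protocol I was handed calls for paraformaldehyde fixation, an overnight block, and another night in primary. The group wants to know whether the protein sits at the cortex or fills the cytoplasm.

Those two nights worry me. In paraformaldehyde-fixed mouse oocytes, either delay can create a false cortical ring of lattice proteins, which would answer our question wrongly. I will stain on Tuesday itself, giving the primary one hour at room temperature.

Still, the mouse reports disagree, and hamster cells might need longer. I will leave some in buffer until Wednesday, then stain them the same way. If their cortex-to-interior intensity ratio climbs, waiting is distorting the picture. I will believe a cortical pattern only once sections show it too.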